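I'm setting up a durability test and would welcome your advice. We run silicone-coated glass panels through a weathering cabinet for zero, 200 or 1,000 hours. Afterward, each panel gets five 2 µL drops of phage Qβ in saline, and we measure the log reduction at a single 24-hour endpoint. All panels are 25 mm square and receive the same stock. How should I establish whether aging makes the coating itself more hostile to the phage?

Start by checking how the drops sit, because weathering can make silicone easier to wet. Wider drops leave fewer infectious units per area, and sparser deposits lose infectivity sooner. Your aged panels could therefore look antiviral through spreading alone, even at a single endpoint.

Photograph drops with a scale at every age, just before testing. Divide the total dose by the summed area of the five footprints. Panel size is irrelevant.

Next, equalize that density, starting several logs above detection. Preferably, apply one dose and volume to the same marked area and confirm that the liquid holds its boundary. If fresh silicone won't allow this, use concentration = target density × footprint / drop volume. A footprint twice as large needs twice the concentration. Report the resulting doses and drying times, since drying may also matter.

Run a tenfold lower density at each age, keep temperature and humidity fixed, and add earlier and later samples. Differences that persist at matched density suggest an aging effect beyond spreading. Evidence for weathered coatings is lacking, so check on one panel type that two different dose and area combinations of equal density give similar survival.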